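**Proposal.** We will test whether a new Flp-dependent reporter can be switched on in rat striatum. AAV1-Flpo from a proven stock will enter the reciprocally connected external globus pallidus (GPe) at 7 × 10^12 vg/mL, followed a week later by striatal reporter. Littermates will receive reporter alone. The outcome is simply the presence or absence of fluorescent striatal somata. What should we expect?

**Review.** Flp-independent expression would be the obvious objection, but the littermates cover it.

The design does let one cargo arrive by two routes, which confuses matters whenever a conclusion rests on the route taken. AAV1 from GPe appears to label mainly recipients despite the heavier reverse projection, although labs report mixed results. Anyone claiming direction should check the cells' distribution against labeled terminals and a retrograde tracer.

You ask only whether the reporter responds. Some Flp may well arrive retrogradely, but it performs the same recombination, so tracing controls couldn't change your answer. Run the plan as written and perfuse more than two weeks after the second injection. A working reporter should give fluorescent somata with Flpo and essentially none without it.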